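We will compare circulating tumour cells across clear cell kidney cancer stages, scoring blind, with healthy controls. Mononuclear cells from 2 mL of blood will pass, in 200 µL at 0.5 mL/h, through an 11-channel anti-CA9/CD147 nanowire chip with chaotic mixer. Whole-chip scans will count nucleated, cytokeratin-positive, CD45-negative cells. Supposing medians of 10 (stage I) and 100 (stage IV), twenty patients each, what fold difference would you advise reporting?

Each tumour cell must survive mononuclear separation, transfer and the 24-minute chip passage, then bind, remain through washing and stain for cytokeratin. Cells can be lost to the red-cell pellet, tubing or effluent, or escape scoring through weak staining. These losses mostly act per cell, so a similar recovery fraction cancels in the ratio. Whole-chip scanning removes field-sampling error.

Saturation would require cells to compete for space, but a hundred occupy a negligible part of an 11-channel chip. CD147-positive leukocytes are far more numerous, yet should compete broadly equally in both groups. Disproportionate loss at low counts is also unlikely, because millions of accompanying cells act as carrier. Halving the true ratio would require a twofold recovery difference, which tumour cell number alone should not produce.

Background matters more at the lower count. Two false events per sample would change the ratio to 98/8, or about twelve, and the healthy controls will show whether it is that small.

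The figure to report is an approximately tenfold higher median detected count in stage IV than in stage I, 100 versus 10 per 2 mL, with a bootstrap confidence interval and the healthy-control counts alongside. No correction for cell loading is warranted.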